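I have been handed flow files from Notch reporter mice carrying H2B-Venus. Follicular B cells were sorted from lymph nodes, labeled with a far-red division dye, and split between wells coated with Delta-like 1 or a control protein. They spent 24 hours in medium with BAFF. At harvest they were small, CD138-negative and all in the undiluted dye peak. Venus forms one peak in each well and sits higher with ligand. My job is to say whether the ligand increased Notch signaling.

The usual approach is to read brighter Venus as more accumulated signaling, and its flaw is that brightness can also depend on cell state. In LPS cultures, B cells further toward the plasma cell fate are more often Venus-low even at equal division number. Marginal zone cells add another difficulty, since about half start dim despite high Hes1, and those seem the readiest to differentiate. With such samples I would have to compare CD138 bins within a dye peak and check endogenous targets before calling anything unsignaled.

Does any of that apply here? These are resting follicular cells, which retain the reporter. They have neither divided nor acquired CD138, and both conditions came from one sorted pool. The ordinary reading holds.

I will gate live single cells, subtract the median of reporter-negative cells from each Venus median, and compare ligand with control within each mouse. With single peaks, medians are fair summaries. If the increase is consistent across mice, I will report that the ligand raised Notch reporter activity.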